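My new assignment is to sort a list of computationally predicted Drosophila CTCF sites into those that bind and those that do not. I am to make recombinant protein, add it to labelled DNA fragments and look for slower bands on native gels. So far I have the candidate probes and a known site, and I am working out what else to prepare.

A real fly CTCF site can shift with the whole protein yet show nothing with its eleven zinc fingers. A negative from that convenient fragment would therefore settle nothing for me. How often this happens is uncertain, though I could compare both forms at equal molarity on my probes. For the screen itself, I will purify intact, full-length GST-CTCF, which E. coli produces in active form. With GST-only and unrelated-probe controls in place, I will titrate it and reserve "nonbinding" for probes that never move while my known site does.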